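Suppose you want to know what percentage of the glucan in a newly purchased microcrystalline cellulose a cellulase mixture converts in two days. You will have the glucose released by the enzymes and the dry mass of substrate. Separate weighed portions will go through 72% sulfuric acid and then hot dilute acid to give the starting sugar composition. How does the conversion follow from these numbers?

Conversion equals 100 × 0.90 × enzyme-released glucose mass ÷ starting glucan mass. The acid assay counts only dissolved glucan, so residue shrinks the denominator and inflates conversion. A one-hour swell leaves such residue in at least one Emcocel HD90 batch; other grades need checking. Complete hydrolysis implies no pellet and 0.90 × hexoses + 0.88 × pentoses ≈ dry mass. Test both before normalising, alongside Avicel PH-101. If your cellulose resists, ball-mill the assay portions and swell them for four hours at room temperature. Use that denominator if glucose rises without other sugars falling, and report unrecovered mass.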